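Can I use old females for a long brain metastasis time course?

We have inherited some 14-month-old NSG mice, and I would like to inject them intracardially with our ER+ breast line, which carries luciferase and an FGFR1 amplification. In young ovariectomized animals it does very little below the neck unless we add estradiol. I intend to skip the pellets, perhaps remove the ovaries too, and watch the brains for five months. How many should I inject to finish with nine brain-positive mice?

Before choosing a number, redesign this around substantial disease below the neck. A line that needs estradiol in young animals can spread through both body and brain in old ones without it. Ovariectomy is unlikely to help, because that growth does not depend on leftover ovarian function. Expect body tumors in most or all of your mice, possibly requiring euthanasia well before five months.

Draw separate head and body imaging regions, and look for signals rising above a tumor-free animal's background. Agree with your veterinarian on limits for body burden, weight loss and mobility. At collection, image the organs and count brain lesions in blinded sections.

Then use N = k/(s × p), where k is your target, s is survival and p is brain incidence among survivors. Allowing for roughly a third dying of old age, 9/(0.65 × 0.8) rounds up to 18. That only meets your target on average, and early systemic endpoints will raise the requirement. These rough rates rest mostly on one line, so check yours in a few of the old mice first.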